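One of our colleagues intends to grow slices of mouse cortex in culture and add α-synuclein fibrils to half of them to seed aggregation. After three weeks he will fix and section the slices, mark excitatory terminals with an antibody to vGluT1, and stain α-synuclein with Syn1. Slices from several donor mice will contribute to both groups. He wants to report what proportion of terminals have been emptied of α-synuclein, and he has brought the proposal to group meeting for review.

Most people would first set a brightness cutoff and call everything beneath it empty. That reading fails in mouse basolateral amygdala one month after striatal fibril injection. There, Syn1 labels about a quarter of vGluT1 terminals and Syn9027 about three quarters, although mean intensity falls by roughly a third with both. The finding may not carry over to cultured cortex, but if it does, his answer would depend heavily on which antibody he bought.

He should therefore start with a few seeded and unseeded slices.

1. Stain adjacent sections in one run for vGluT1 plus either Syn1, which binds residues 91–99, or Syn9027, which binds residues 130–140. Include negative controls, preferably knockout slices.
2. Select terminals by vGluT1 alone and count their density, to detect any loss of terminals.
3. Outline 20 per image and measure background-subtracted α-synuclein intensity.
4. Score positives with each antibody's cutoff constant across groups. Average within each donor and condition, then calculate percent intensity loss as 100 × (1 − seeded mean / unseeded mean).
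5. Divide each terminal's intensity by that antibody's unseeded mean, and compare the two distributions at several identical cutoffs above background.

Agreement throughout lets him continue with one antibody. A gap that closes at matched cutoffs comes from scoring, so he should report intensity.

"How much can I trust this, and what if the counts still disagree?" he asks.

The comparison shows whether the answer depends on antibody or cutoff, but it cannot say which antibody is nearer the truth. For a persistent gap, the first thing to try is antigen retrieval, a treatment that can expose hidden binding sites, though it is no proven cure here. Greater Syn1 recovery in seeded than in unseeded slices would point to masking, and anything else leaves the cause open. In either event, he should report intensity and positive fraction for both antibodies and leave out the word "emptied."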